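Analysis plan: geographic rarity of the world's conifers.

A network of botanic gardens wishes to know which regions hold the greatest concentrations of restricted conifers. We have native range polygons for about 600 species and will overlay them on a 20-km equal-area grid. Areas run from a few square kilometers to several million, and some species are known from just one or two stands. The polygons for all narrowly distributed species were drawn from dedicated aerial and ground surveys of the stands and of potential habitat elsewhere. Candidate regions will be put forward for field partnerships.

We recommend standard rarity-weighted richness, with each conifer weighted by the reciprocal of its range area, 1/A. Areas will be calculated from occupied cells, weights will be totaled per cell, and the highest-scoring tenth of land containing conifers will form the candidate regions.

A damped weight, such as 1/(A + 60,000 km²), is needed for undersampled groups in which many species are represented by arbitrary circles around a specimen or two. There, a tiny mapped area usually signals a lack of searching, and the reciprocal creates false peaks wherever collectors stopped. In this dataset, every narrow range was delimited by searches from the air and on the ground, including other places where the tree might grow. A species with two stands can therefore be accepted as rare, and the source of those false peaks is missing.

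Damping would only lower the standing of relict groves relative to areas with many widespread species. Small, isolated peaks will accordingly be retained and reported with the names of the trees responsible for them.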